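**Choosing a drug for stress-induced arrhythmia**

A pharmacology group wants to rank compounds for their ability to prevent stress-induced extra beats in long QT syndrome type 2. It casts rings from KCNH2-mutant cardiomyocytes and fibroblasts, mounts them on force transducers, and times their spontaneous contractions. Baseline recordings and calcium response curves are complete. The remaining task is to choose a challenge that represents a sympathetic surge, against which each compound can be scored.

The challenge should pass through neurons carrying the variant, because KCNH2 variants can make sympathetic neurons hyperactive. Bath isoprenaline skips their firing, local release and co-transmitters. It can even regularize mutant tissue, leaving a drug nothing to prevent.

Allow twelve weeks, and cast spares, since roughly a third of tissues may not respond.

1. Embed 250,000 iPSCs in 50 µL of 1 mg/mL collagen, in Neurobasal-A with B27, N2 and ascorbate.
2. Supply 10 µM SB431542, 100 nM LDN193189, 3 µM CHIR99021 and 10 µM DAPT on days 0–5. Give 100 nM retinoic acid (days 3–10), 10 ng/mL BMP4 (3–15), 10 ng/mL FGF2 (10–15), 5 ng/mL TGFβ1 (10–28) and 2.5 µM DAPT (15–28). Confirm PHOX2B, TH and DBH.
3. Fuse each day-40 organoid between the arms of a four-week ring (80% cardiomyocytes, 20% fibroblasts) for six weeks in equal parts neural and cardiac media. Include all-mutant, all-control and control-muscle/mutant-neuron tissues.
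4. Record baseline beating at the calcium concentration giving half-maximal force.
5. **Block cholinergic input with 100 nM atropine, apply 30 µM nicotine, and analyze the first 30 seconds**, before the response can fade.
6. Compare interbeat-interval standard deviations with baseline and between genotypes, distinguishing extra beats from smooth acceleration. Run 1 µM isoprenaline separately.
7. Test candidates alongside 1 µM propranolol pretreatment and 50 µM mexiletine followed by repeat nicotine. Include drug-free repeats, or desensitization could pass for protection.
8. Confirm propranolol-reversible acceleration in controls, report nonresponders, and give nicotine to neuron-free mutant rings. Verify suspected afterdepolarizations with voltage recordings.

Score regularity, since propranolol can slow beating without preventing neuronally triggered irregularity. Mexiletine can suppress it, but acts on both cell types, and this dose exceeds clinical levels. Support comes from few variants in one genetic background, so establish the response in your own line before ranking compounds.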